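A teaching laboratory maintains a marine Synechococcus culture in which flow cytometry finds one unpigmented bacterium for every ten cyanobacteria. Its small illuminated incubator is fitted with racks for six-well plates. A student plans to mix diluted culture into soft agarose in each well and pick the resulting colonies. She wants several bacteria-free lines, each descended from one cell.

**1. Why might her colonies remain contaminated?**

Heterotrophic bacteria can probably swim through soft agarose to reach them. Diluting in liquid instead recovers few clones, because lone cyanobacteria often depend on chemical support from heterotrophs.

**2. How should she set up the wells?**

She should fill them with 0.3% low-melting-point agarose in seawater containing Pro99 nutrients, 1 mM fresh sulfite and 6 mM bicarbonate, adding live Alteromonas at 100,000 cells/mL at 35°C. Once it sets, she lays on 0.2 µm polyethersulfone filters that fit, immediately applies separate 10 µL drops at 125 cyanobacteria/mL, and dries them completely in a laminar flow hood. Chemicals cross the filter, the helpers stay below, and drying stops contaminants from swimming.

**3. What should she check after four to six weeks?**

Full recovery gives about 1.25 colonies per drop, with exp(−1.25), or 29%, of drops empty. That supports single-cell origin, whereas far fewer colonies leave it uncertain. Picked clones must also leave marine broth clear for three days and contain no SYBR-stained cells lacking chlorophyll.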